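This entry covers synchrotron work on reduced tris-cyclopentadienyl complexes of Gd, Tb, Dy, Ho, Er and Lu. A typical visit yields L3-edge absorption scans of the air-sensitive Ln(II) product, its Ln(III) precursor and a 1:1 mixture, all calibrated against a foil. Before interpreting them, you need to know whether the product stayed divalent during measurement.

The precursor's rising edge carries a faint shoulder that vanishes on reduction to 4fⁿ5d¹, whereas the main peak moves too little to trust alone.

1. Compute d²μ/dE² for each normalized spectrum, because shoulders become minima. Keep the grid and smoothing identical so that depths are comparable.
2. Find the precursor's extra minimum 2–3 eV below its peak, since this marks Ln(III).
3. Confirm that the mixture shows it weakened, which demonstrates that partial oxidation is visible.
4. If the product lacks it at comparable noise, report "predominantly divalent", because this check is qualitative.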